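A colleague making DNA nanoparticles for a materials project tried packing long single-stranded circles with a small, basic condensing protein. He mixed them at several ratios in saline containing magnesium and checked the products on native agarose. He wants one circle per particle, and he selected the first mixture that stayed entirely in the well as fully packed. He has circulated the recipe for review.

This recipe probably selects aggregates. Individually compacted circles can migrate faster than naked DNA because shrinkage outweighs added mass and lost charge, whereas fused particles smear or stay in the well. Repeat the titration at 1 ng/µL DNA with 100 mM NaCl and 1 mM magnesium, and look for the fastest discrete band before smearing begins. Specify absolute concentrations, since concentrating the same ratio encourages fusion. This behaviour is known mainly from the nucleocapsid protein NCp7, so confirm single compact particles by atomic force microscopy before adopting a recipe for this protein.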